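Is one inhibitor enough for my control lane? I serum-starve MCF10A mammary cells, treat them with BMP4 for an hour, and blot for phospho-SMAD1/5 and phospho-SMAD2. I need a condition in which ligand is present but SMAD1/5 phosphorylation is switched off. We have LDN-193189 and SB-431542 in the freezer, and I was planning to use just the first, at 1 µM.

A hasty answer would prescribe both drugs and complicate your control for no benefit. The pair is needed when TGF-β is the stimulus, because LDN-193189 then leaves some SMAD1/5 phosphorylation that a little SB-431542 removes by inhibiting TGFBR1. Your ligand is BMP4, whose receptors phosphorylate SMAD1/5 without TGFBR1, so go ahead with 1 µM LDN-193189 alone. Add it before the ligand, and run untreated, BMP4 plus vehicle, and BMP4 plus inhibitor lanes. After normalizing for loading, expect the inhibited lane to be at or below the untreated level.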